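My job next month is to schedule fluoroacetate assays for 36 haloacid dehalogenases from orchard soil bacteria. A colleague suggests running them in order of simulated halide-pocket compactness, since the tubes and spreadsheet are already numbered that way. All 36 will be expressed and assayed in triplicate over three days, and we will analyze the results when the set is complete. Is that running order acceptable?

I would object if compactness decided which enzymes got tested. Pocket size in substrate-free simulations doesn't identify defluorinators, so a cutoff can exclude active ones. For a shortlist, I'd want to see whether a classifier using entire sequences outdid nearest-homolog ranking on unseen clusters.

Here, though, all 36 reach the assay, and nothing is decided until they have. An active enzyme at the bottom of the spreadsheet just gets measured on day three. Building a predictor wouldn't change what we find, and renumbering tubes would invite mistakes.

My effort belongs at the bench. I'll wash the cells in HEPES to keep phosphate from disturbing the zirconium and xylenol orange readout, and make the reagent fresh. Each day gets positive and negative controls, with fluoride standards in negative-control supernatant. Parallel chloroacetate reactions will show which proteins are working dehalogenases, and hits will go on to purification and ion chromatography.

I'll tell my colleague the order is fine and book twelve enzymes a day, as numbered.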